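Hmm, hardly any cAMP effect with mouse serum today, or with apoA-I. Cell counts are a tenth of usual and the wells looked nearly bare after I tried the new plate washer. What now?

The washer has almost certainly stripped off your cells. With a tenth of the usual counts and nearly bare wells, the efflux percentages are unreliable, so the flat response tells you little about the cAMP, apoA-I or serum. Discard this run's results and repeat it with your old washing method.

If you wash by hand, use warm medium or PBS containing calcium and magnesium, add it slowly down the wall, and aspirate from the edge without touching the bottom. Work on a few rows at a time so that the wells never dry. Look at the monolayer before and after each wash, and spin the collected efflux medium so that loose cells aren't counted as efflux. Keep the apoA-I and no-acceptor controls, with and without cAMP, and use spare serum until the assay is behaving again.

Before using the washer again, test it on a spare plate of unlabelled cells given the same overnight treatment, since low serum and cAMP can change how well they stick. Wash half by hand and half by machine. Choose the slowest dispense and aspiration rates, aim the flow at the wall, raise the aspiration pins to leave about 30 to 50 µL in a 96-well plate, and turn off shaking and bottom washing. Check the plate definition and flush the lines too, because leftover ELISA buffer containing Tween can damage cells. Compare the halves by microscope or crystal violet staining. Bare patches in the same place in each well point to the jets or pins. If gentle settings still remove cells, stay with hand washing.

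If the cells are already sparse before washing next time, check seeding density and viability, and thaw a new vial if needed. Only if the monolayer and counts recover but apoA-I remains flat would I replace the cAMP stock. Judge recovery by apoA-I, as mouse serum often gives a small cAMP effect even in a good run.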